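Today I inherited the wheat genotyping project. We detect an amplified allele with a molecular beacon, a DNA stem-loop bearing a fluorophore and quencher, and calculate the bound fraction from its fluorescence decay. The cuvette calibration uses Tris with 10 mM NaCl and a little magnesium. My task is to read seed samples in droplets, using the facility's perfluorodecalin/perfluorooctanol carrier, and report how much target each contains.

First I will bring the beacon, samples and diluent to 150 mM NaCl. A beacon is a labelled hairpin, and such molecules can give distorted decays in this carrier when salt is low. Even a cuvette calibration that is completely insensitive to salt would give me no warning. If I kept the 10 mM recipe, I might count an interface effect as a change in bound target.

I am borrowing that concentration from one other hairpin system, so my probe needs its own check. I will record free beacon and target-saturated beacon in droplets and in a cuvette, then compare each lifetime and amplitude. I cannot assume which way an error would go. If the formats disagree, I will step up the salt in both, then try a surfactant that passivates better if necessary. Equilibrated controls must also read the same along the channel.

Since salt affects hybridisation, I will recheck allele discrimination. Then I can fit F = (1−α)F_free + αF_bound, convolved with the instrument response, using fixed, amplitude-normalised references to obtain the bound fraction α.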